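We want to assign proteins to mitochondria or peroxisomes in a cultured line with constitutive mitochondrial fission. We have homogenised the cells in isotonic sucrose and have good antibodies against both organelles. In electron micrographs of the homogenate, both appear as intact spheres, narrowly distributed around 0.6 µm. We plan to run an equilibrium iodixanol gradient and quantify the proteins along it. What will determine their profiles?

A protein's profile records where its organelle travels. A spinning sphere experiences a force proportional to d³ × (particle density − medium density), and drag proportional to d × velocity. Balancing these gives:

velocity ∝ d² × (particle density − medium density).

Doubling the diameter therefore quadruples the speed. This is probably why finely stepped pelleting can distinguish mitochondria from the usually smaller peroxisomes after gentle lysis, sometimes better than an 8–18% iodixanol gradient.

Here, however, the size factor is (0.6/0.6)² = 1, leaving only density to exploit. Velocity reaches zero where particle and medium densities match, so an equilibrium gradient sorts directly by that remaining property. Go ahead as planned.

Clear unbroken cells at 200 × g, run the gradient to equilibrium and quantify its fractions. Divide each protein's signals by their sum, then compare the profile with those of the markers.

Iodixanol results vary among laboratories, so first blot for both organelles. If their peaks coincide, try a denser range, as used after preliminary pelleting for mouse liver.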